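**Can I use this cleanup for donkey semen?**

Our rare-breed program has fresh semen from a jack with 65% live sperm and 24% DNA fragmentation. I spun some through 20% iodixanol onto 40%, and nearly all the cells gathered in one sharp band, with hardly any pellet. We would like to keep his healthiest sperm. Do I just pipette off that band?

**Best answer:** That band probably includes the damaged cells. In stallions, dead and fragmented sperm also float on 40%, and it takes about 30% (1.163 g/ml) to separate them from intact ones. Semen is therefore loaded at 30%, between 40% and 20%, and harvested at the 20%/30% interface.

Recalibrate those values for donkeys. Spin samples over single layers of 20–60%, and use the lowest concentration at which passage levels off as your cushion. Then test lighter layers to bracket the good sperm, measuring viability and fragmentation in every band.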